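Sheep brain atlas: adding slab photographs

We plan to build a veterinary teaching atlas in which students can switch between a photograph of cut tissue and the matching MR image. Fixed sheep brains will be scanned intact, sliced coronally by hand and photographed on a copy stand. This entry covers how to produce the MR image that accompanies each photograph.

1. Remove the background, mask tears, and convert to grayscale at MRI resolution, so that only comparable tissue drives the match.
2. Place the slab manually, then fit rigid, 3D affine and in-plane transformations. Score them with modality independent neighborhood descriptors, which tolerate differing contrast.
3. Finish by optimizing displacement within and through the plane simultaneously. This matters most, because hand-cut faces of fixed human brain generally match curved MRI surfaces, and in-plane warping cannot reach anatomy at another depth. Performance in sheep isn't established, so compare overlays before and after.
4. Leave the depth bounds roomy, or they will restrict the curve. Human fits sometimes need 6.5 mm, which is neither a maximum nor a sheep value.
5. Inspect gray-white contours on the left, right and midline after every stage, since good overall alignment can hide local errors. If some persist, try separate hemisphere fits, blend smoothly and look again. Only sparse visual evidence from human brains supports that fallback.
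6. When all three regions align under one fit, keep it and export the MRI resampled along that surface.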